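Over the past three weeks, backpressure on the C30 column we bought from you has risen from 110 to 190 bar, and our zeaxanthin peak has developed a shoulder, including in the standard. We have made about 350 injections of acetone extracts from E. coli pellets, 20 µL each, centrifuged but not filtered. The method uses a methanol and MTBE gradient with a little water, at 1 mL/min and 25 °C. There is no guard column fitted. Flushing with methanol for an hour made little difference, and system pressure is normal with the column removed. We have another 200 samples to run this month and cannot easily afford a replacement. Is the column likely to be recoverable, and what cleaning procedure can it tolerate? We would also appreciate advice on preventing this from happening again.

There is a good chance of recovering it. Rising pressure with a shoulder in the standard most likely means that cell debris and precipitated protein have partly blocked the inlet frit. Accumulated lipid is the next possibility, and methanol alone removes it poorly. An inlet void is less likely, but would be permanent.

Check the column's care sheet for solvent limits and whether reverse flow is allowed, since some small-particle columns have a coarser inlet frit. If permitted, reverse it and run directly to waste, with the detector disconnected. Otherwise, wash forwards, although this shifts particles less effectively. For a 4.6 mm column, use 0.5 mL/min with about 30 mL each of 90:10 water/methanol, methanol and isopropanol, then 60 mL of 80:20 MTBE/methanol, and finally 30 mL of methanol. Slow down for the viscous isopropanol to stay below about 200 bar. Avoid strong acid or alkali, and never switch directly between water and MTBE.

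Restore the normal direction, remake the inlet connection, equilibrate and inject fresh standard at 5 and 20 µL. Lower pressure and a symmetrical peak mean it has worked. A shoulder only at 20 µL points to the acetone, so inject less or dilute with starting mobile phase. A shoulder with a slightly blue-shifted spectrum and extra absorbance near 340 nm suggests a cis isomer. If pressure stays high, repeat the wash or ask us whether the frit is replaceable. If pressure recovers but every peak remains distorted, a void is likely and the column needs replacing.

Before running the remaining samples, fit a C30 guard cartridge, or at least an inexpensive 0.5 µm inline filter. Chill extracts at −20 °C for an hour, centrifuge, and pass them through 0.2 µm PTFE filters, checking zeaxanthin recovery once. Finish each batch with a high-MTBE wash followed by methanol, and change the guard when pressure rises by 10 to 15 percent.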